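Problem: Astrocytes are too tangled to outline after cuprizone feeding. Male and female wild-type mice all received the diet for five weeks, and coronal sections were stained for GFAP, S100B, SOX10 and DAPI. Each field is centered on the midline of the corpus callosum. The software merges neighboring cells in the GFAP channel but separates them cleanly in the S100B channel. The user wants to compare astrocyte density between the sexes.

Count the S100B-positive cells, leaving out the SOX10-positive ones, which are oligodendroglia. Clean outlines would be a poor reason to choose S100B in the lateral corpus callosum, where it can leave about a third of astrocytes unstained. These fields, however, lie at the demyelinating midline, where nearly every GFAP-positive cell also carries S100B. Untangling the GFAP channel would therefore add very few cells. Hold the field position constant, check the software against blinded hand counts in both sexes, and report the density of S100B-positive astrocytes.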